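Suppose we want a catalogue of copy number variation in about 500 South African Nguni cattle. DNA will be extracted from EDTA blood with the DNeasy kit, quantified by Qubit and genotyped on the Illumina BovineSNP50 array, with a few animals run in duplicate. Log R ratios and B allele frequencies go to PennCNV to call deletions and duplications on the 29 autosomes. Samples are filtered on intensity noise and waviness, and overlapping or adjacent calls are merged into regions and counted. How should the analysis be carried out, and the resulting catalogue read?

Your log R ratios compare Nguni intensities with reference clusters derived largely from other breeds. Probe mismatches and batch differences therefore need not cancel, and some will mimic deletions reproducibly, even in duplicates. Recluster on your good samples, derive B allele frequencies for the population from them, and apply a bovine GC correction, remembering that reclustering can mask common CNVs.

The filters are likely to matter considerably. Errors do not average out when calls are pooled, because each false call can add a region or bridge two. Just twenty marginal animals with ten spurious calls each could add up to 200 regions, comparable to a whole catalogue from this array. Tightening the filters also removes real rare variants along with their carriers.

Set primary thresholds beforehand, for example a log R ratio SD below 0.3, absolute waviness below 0.04 and at least three markers per call, and fix the merging rule. Repeat at stricter and looser settings, reporting animals retained, regions and singletons, with equal-sized subsamples to separate noise from sample size. Check duplicate concordance and validate a selection by qPCR. Read the total as a filter-dependent count of candidate large CNVs, since markers are roughly 50 kb apart, and trust most the recurrent regions that persist across settings.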